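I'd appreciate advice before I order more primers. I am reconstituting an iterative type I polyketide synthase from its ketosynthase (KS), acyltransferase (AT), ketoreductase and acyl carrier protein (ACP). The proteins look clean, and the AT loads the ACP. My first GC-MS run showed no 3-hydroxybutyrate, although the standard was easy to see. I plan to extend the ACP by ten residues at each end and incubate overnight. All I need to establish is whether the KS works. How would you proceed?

Get some *E. coli* holo-ACP before you reclone. A carrier cut from a larger protein can be loaded perfectly well and still give no product with a competent KS. The naturally independent bacterial carrier can succeed when longer linkers and incubations do not. The precedent is a single avian synthase, so test both carriers together.

First, use mass spectrometry to match holo concentrations and confirm KS priming and loading of each ACP. Include a no-AT loading control.

Next, set up 50 µL per carrier, containing 100 µM ACP, 5 µM each of KS and ketoreductase, your active AT, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH. Buffer with 50 mM phosphate at pH 7.5, 1 mM DTT and 10% glycerol. Leave for three hours at room temperature alongside no-KS controls, then release with base and work up for GC-MS.

If only the bacterial ACP gives KS-dependent product, your KS works and the excised carrier is the likely problem. If neither does, check reduction of each acetoacetyl-ACP and try the full-length enzyme, since the KS fragment could be at fault.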